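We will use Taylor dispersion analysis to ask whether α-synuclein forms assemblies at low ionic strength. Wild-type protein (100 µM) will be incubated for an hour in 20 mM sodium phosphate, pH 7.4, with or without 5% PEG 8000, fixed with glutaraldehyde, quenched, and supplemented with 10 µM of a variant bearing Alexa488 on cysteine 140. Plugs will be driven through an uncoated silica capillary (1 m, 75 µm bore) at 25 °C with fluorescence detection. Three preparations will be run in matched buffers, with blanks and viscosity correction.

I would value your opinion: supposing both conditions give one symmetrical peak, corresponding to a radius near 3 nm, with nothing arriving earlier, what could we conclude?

The detector sees only Alexa488, so the result depends on where the labelled protein can go. During the hour in which assemblies might form, it is absent. Glutaraldehyde then locks any assemblies together, suppressing the subunit exchange that would let a tracer enter. It also modifies lysines, making the protein more negative and altering the charge interactions likely to drive association at low salt. Quenching finally removes the means of attaching the tracer covalently. The labelled protein could still stick to fixed assemblies, but a substantial fraction would have to remain bound throughout a run lasting minutes, and there is no good reason to expect that. Most should stay free, and a radius near 3 nm is just what disordered monomeric α-synuclein would give.

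The capillary is a lesser concern. Bare silica could retain protein or assemblies, although both surface and protein are net negative at pH 7.4. A symmetrical peak argues against serious reversible adsorption of the tracer, but says nothing about unlabelled material. Likewise, particles too large to diffuse across the bore could produce an early front or spikes, but only if fluorescent. Small oligomers would arrive with the monomer and broaden its peak. Matched buffers and viscosity correction cannot restore any of these missing signals.

The supportable conclusion is therefore only that the added tracer remains essentially monomeric in both mixtures. The same trace would be expected whether the wild-type protein had assembled extensively or not at all, so it does not exclude assembly with or without PEG. The labelled variant should be mixed in before incubation and fixation, with an unfixed sample alongside to reveal crosslinking artefacts. A known assembling condition would confirm incorporation and recovery of the label, while ultraviolet detection or light scattering would examine the wild-type protein directly.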